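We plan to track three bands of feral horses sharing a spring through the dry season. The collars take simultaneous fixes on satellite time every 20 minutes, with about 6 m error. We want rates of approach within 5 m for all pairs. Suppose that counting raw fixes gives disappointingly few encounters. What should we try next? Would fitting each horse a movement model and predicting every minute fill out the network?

Clock drift is the usual first suspect for missing encounters, but collars fixing together on satellite time rule that out.

I'd look harder at reconstructing each path in isolation and then applying a distance test as fine as the noise. A smoother is free to move a path off its observations, and has no idea that another path ought to move with it. It can therefore remove close approaches as well as discover them.

Horses from different bands have few recorded contacts to lose, so you may well gain meetings at the spring. Band-mates grazing side by side could lose more than they gain, giving you more links but apparently weaker bands. Such declines occur in wild pigs, probably through this separate smoothing. In horses it is a suspicion to test.

Do try the models, but keep your raw counts. Measure how far the fitted positions lie from the fixes, and compare that with 5 m. Collapse the predictions into 20-minute windows, and don't assume that counting any close minute protects you, as a displacement can persist through a whole window. Then compare raw and interpolated daily rates for each pair, within and between bands. If band-mates' rates fall, and their predicted separations exceed 5 m when the fixes show contact, you have the problem. In that case, report both rates, and use the interpolation for finding rare encounters.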